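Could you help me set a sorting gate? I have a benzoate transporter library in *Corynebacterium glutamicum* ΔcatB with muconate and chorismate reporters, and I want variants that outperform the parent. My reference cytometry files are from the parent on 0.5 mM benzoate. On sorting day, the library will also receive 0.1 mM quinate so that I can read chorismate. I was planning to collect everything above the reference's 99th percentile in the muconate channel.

Rebuild the reference first, or ordinary cells may pass as improved. Quinate yields no muconate and no muconate signal alone, but even your dose can amplify the benzoate response.

1. Grow parent replicates with neither compound, benzoate (A), quinate (B) and both.
2. Compute E = (F_AB − F_B)/(F_A − F_none) from mean fluorescence. Values above 1, beyond replicate scatter, show enhancement in your conditions.
3. Set the gate on parent cells given both compounds. Alternatively, delete qsuB throughout to remove the effect, then recalibrate both reporters.
4. Confirm your hits by LC-MS.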